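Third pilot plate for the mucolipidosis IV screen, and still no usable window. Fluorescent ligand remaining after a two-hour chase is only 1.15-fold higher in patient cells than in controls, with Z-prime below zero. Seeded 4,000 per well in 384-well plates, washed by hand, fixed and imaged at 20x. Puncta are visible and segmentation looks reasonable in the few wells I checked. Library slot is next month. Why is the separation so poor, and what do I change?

My best bet is that two hours is the wrong chase. MLIV delays trafficking, so the difference can be missed if both lines have mostly cleared the ligand, or neither has. Next is the label, since many dyes linger in lysosomes after their protein is digested. Hand washing probably hurts Z-prime too, but better washing alone is unlikely to rescue 1.15-fold.

Run one plate with both lines chased for 0, 0.5, 1, 2, 4 and 6 hours and overnight, with and without 100 nM bafilomycin. Subtract no-ligand background and express integrated punctate intensity per cell relative to time zero, because MLIV cells can be autofluorescent and lower uptake could hide retention.

If the curves separate, take the best time. If controls stay bright regardless of bafilomycin, suspect retained dye and try DQ-BSA. If bafilomycin gives a large window but the genotypes overlap, this cargo barely reports the defect. In that case, a cargo that enters by a different route is worth one plate, since degradation defects can affect one cargo and spare another.

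Use spare wells for LysoTracker and LAMP1 as fallback readouts of storage. Move to automated washing, avoid the outer two rows and columns, and check cell counts across the plate for losses.

Aim for at least twofold separation and Z-prime around 0.4 or better on two separate days, ideally against MCOLN1-corrected cells. If no readout gets there in two weeks, move the library slot.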